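A Listeria clone can inhabit a dairy for years yet give no DNA fingerprint with the enzyme ApaI, possibly owing to methylation. Surveys that insist on that fingerprint omit the clone and understate how long strains persist.

Likewise, fragile nucleosomes, the protein spools that package DNA, yield unusually short fragments when digested. A standard size window excludes them, making occupied regions look bare. In both, atypical members fail the membership test.

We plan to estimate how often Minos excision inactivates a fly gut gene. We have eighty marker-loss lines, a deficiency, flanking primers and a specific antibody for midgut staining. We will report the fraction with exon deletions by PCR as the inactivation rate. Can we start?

One common form of an event is standing in for the event itself, so other forms go uncounted.

- The required fingerprint or fragment length corresponds to a shortened PCR product.
- The omitted clone or nucleosome corresponds to a mutant with a normal band.
- Understated persistence or occupancy corresponds to an inactivation rate that may be too low.

Revise the plan first. An excision line can lack detectable protein with Minos fully removed and its exons untouched. An intronic regulatory lesion is suspected, on evidence from just one allele. Stain all eighty lines with positive and null controls, treating no normal band as proof of a normal line. Count low-staining lines as mutants once they fail to complement the deficiency, and then sequence their complete loci, including introns.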